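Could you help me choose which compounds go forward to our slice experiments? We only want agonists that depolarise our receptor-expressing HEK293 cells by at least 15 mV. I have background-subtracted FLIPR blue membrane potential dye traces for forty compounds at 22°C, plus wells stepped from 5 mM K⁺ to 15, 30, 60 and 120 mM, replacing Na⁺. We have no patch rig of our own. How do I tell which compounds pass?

Your cutoff is in millivolts, yet nothing shows that K⁺ dominates these cells' potential, which even HEK293 cannot guarantee. Make a Nernst fit: regress ln(F/F0), the log of plateau over baseline fluorescence, on ln(K/5) across your four steps, with an intercept. The slope estimates the dye's apparent charge magnitude, |z|.

Around 0.6–0.7, use ΔV = (25.4 mV/|z|) × ln(F/F0), which limited evidence puts within about 10% of voltage clamp. Values of 1 or more, possible with borrowed Goldman-Hodgkin-Katz permeabilities, suggest underestimation and lost hits. Well below 0.6, responses may be inflated twofold or more, so arrange electrical verification before shortlisting.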